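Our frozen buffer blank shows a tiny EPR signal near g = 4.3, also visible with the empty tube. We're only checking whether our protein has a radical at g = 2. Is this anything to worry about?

No, you can carry on. A small signal at g = 4.3 is the familiar signature of trace high-spin ferric iron. Since it appears with the empty tube, it comes from the tube, the dewar insert or the cavity. At X-band it lies near 155 mT, whereas your radical will be near 335 mT, so they will not overlap and there is no need to track it down.

What matters is whether the blank is clean around g = 2. For that measurement, I would do the following:

- Sweep about 20 mT centred on g = 2.00, running the protein and buffer at the same temperature and settings in matched quartz tubes. Quartz defects and cavity contamination can give small signals here, which the blank will reveal.
- Start at about 0.1 mW with 0.2 to 0.3 mT modulation, at around 77 to 120 K. Organic radicals saturate easily when frozen, so try a few powers and stay where the signal grows with the square root of power.
- Use roughly 200 µL of 50 to 100 µM protein if you can spare it, filling the active region of the cavity. A few micromolar radical should be detectable with some averaging.

A reproducible signal near g = 2.004 that is absent from the blank is good evidence of a radical in your sample. If you see nothing, run about 10 µM TEMPO under nonsaturating conditions to put an upper limit on how much you could have missed.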